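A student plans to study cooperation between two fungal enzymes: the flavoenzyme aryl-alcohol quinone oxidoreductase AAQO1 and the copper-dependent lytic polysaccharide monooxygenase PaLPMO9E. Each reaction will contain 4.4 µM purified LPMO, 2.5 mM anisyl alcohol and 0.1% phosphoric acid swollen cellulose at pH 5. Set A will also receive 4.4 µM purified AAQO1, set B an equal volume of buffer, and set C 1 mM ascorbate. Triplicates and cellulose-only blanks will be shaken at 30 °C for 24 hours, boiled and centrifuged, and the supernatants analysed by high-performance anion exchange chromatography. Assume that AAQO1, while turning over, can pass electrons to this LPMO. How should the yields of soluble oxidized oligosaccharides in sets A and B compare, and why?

Set A should give clearly more soluble oxidized oligosaccharides than set B, which should be at or near the cellulose-only background.

An LPMO must have its copper reduced from Cu(II) to Cu(I) before it can use oxygen or hydrogen peroxide to cleave cellulose. In set A, AAQO1 oxidizes anisyl alcohol to anisaldehyde, reducing its own flavin. Given the assumed electron transfer, it then reduces the LPMO, which cleaves the swollen cellulose and releases oxidized cello-oligosaccharides detectable by anion exchange chromatography. The alcohol is in more than 500-fold excess over either enzyme, enough for many turnovers.

Set B contains the same LPMO and alcohol but has no catalyst to link them. One might wonder whether anisyl alcohol could reduce the copper directly, as some aromatic compounds do. Those donors are generally readily oxidized phenols, such as catechols and hydroquinones. Anisyl alcohol is a non-phenolic benzyl alcohol with its ring oxygen methylated, making it far too poor a one-electron donor to drive appreciable activity at pH 5 and 30 °C. Trace reductants in the cellulose or enzyme preparation might allow a little cleavage, but they are present in both sets and would not erase the difference.

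Set C should also give oxidized products, because ascorbate reduces the copper directly. It confirms that the LPMO is active and provides a product profile for comparison, although its yield need not equal that of A.

The excess of oxidized products in A over B therefore measures the cellulose cleavage made possible by AAQO1 as it turns over anisyl alcohol.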